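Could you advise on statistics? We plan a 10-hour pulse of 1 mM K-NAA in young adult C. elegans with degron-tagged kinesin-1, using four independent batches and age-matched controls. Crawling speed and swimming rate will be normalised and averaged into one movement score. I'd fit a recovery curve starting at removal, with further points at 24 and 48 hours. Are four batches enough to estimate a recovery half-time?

Before counting batches, consider what the curve assumes: that both measurements are at their worst when treatment ends and then improve together. Outputs distant from a protein can fail after quite different delays, and continuing shortage of that protein lets a slow one fall while a fast one rebounds.

Your adults should crawl slowly at removal but swim almost normally, as their onsets are about 6 and 14 hours. A day later, expect normal crawling and poor swimming. The average could be nearly flat, suggesting that nothing changes, and no amount of replication would make its half-time meaningful.

Analyse the gaits separately, because washout isn't the start of recovery for both. Run a pilot under continuous auxin from about 1 to 24 hours, with ages matched at testing, to locate each onset. After the pulse, measure protein as well as both gaits at 0, 24 and 48 hours, using a model that allows decline. Fit a half-time only to a gait that actually improves, adding time points across its rise, and use the pilot's variation between batches to set your replicate number.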